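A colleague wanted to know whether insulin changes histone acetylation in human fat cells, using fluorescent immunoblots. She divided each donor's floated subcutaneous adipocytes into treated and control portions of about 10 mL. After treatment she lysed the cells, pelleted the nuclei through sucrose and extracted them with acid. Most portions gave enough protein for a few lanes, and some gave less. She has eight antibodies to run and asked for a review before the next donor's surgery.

Most people would ask for more tissue and repeat the same preparation. The more useful change is to drop the nuclear isolation and homogenize the whole cells in acid. Preparing nuclei from adipocytes can lose half or more of the available histone, and the loss varies between samples. It also buys little purity. These cells are over 95% fat, so there is probably little cytoplasmic protein to remove, and acid precipitates most nonbasic proteins anyway.

She should treat each portion as follows.

1. Drain the washed cells and add 0.33 M sulfuric acid, starting with one packed-cell volume. The final molarity is 0.33 × acid volume / (acid volume + leftover aqueous volume). Fat does not count.
2. Homogenize at once with five Dounce strokes.
3. Centrifuge for 10 minutes at 250 × g and take off the oil.
4. Resuspend the pellet in the aqueous layer and move both to a clean tube, because either may hold histones.
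5. Rotate slowly at 4°C for 2 hours.
6. Centrifuge at 100,000 × g for 60 minutes at 4°C, then precipitate the supernatant with 25% trichloroacetic acid. A slower spin would need validating.

She can plan on roughly 100 µg of protein per portion. About two thirds of the Coomassie stain should lie in the histone bands, but other small proteins run there too, so she should normalize each acetylation signal to an antibody signal for the corresponding total histone.

The supporting evidence is narrow, covering human subcutaneous cells rested overnight, and the best acid volume is unsettled. She can try two volumes on a split sample and blot each extract beside whole cells, loading equal cell equivalents. Nearly all the H3 and most of the H2B should reach the extract.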